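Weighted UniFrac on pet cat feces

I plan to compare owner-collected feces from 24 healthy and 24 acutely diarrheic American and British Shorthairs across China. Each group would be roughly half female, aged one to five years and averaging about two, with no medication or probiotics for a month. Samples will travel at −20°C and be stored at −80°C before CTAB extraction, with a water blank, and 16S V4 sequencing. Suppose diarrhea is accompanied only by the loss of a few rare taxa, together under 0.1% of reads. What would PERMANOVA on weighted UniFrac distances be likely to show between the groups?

Weighted UniFrac sums branch lengths in proportion to the difference in relative abundance beneath each branch. Taxa totaling under 0.1% of reads can therefore shift a normalized distance by roughly a thousandth, or a few thousandths on unusually long branches. Distances between healthy cats are more likely to be, roughly, a few tenths. A misleading outcome would thus be a significant separation credited to the rare losses, and with a clean water blank, its source would have to be something that shifts abundant taxa differently between groups.

Recruitment is one such step, since age and sex can influence gut bacteria and a blank cannot reveal that. To create a group difference, however, they would need to be appreciably unbalanced. Both groups are about half female, with the same adult age range and mean, so these factors should mainly add variation within groups.

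Owner collection is another step that the blank cannot see. Feces left warm can become enriched in facultative organisms such as Enterobacteriaceae, which weighted UniFrac would register. A false separation would require diarrheic samples to sit systematically longer, or change much faster, enough to move abundances by at least several percentage points. Both groups share the same frozen transport and storage, and nothing described suggests such a bias. Recording time to freezing would allow it to be checked.

Under the stated supposition, PERMANOVA will most likely show no significant difference, with overlapping groups on ordination and an R² near the chance expectation of 1/47, or about 2%. That would correctly indicate similar abundance-weighted community structure, while leaving the loss of rare taxa undetected. Unweighted UniFrac or taxon prevalence comparisons would be better suited to that loss, provided sequencing is deep enough to detect those taxa reliably.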